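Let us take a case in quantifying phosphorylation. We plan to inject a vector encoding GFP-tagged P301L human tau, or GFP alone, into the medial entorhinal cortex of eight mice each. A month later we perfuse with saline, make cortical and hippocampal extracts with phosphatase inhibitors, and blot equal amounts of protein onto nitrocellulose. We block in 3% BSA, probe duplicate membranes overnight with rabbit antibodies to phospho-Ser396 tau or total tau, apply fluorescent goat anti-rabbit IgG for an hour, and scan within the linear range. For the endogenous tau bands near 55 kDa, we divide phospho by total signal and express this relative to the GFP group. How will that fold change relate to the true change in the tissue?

Endogenous tau must first reach the extract with its phosphate intact. Some dephosphorylation can occur during perfusion and dissection, but a similar proportional loss in both groups cancels, and the inhibitors protect it thereafter. Aggregated tau could be left in a pellet, but this would matter only if a sizeable share of the mouse phospho-tau had become insoluble. That is unlikely after one month of local, unseeded P301L expression.

On the gel, the question is what else reaches 55 kDa. Both antibodies will recognise human tau, but GFP adds about 27 kDa, placing the fusion at roughly 80–95 kDa, well clear of the measured bands. Cleavage products could fall into the window, although the focal injection is diluted by much untransduced tissue. As a rough illustration, if the fusion were as abundant as mouse tau in the extract and 5% became fragments of just that size, with twice the phosphorylation, the ratio would rise by about 5%. A large distortion would need heavy cleavage, which a human-specific tau antibody could check if a prominent ladder appeared beneath the fusion.

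At detection, the secondary might bind mouse IgG heavy chain at about 50 kDa. However, saline perfusion removes most blood IgG, and the secondary is directed against rabbit IgG. Weak cross-reaction with the small residue should be negligible beside a protein as abundant as brain tau. BSA avoids the phosphoprotein background of milk, and with linear scanning, differences in antibody affinity and membrane response cancel on normalising to GFP samples on the same blots.

The measured fold change should therefore approximate the true change in Ser396 phosphorylation per unit of endogenous tau. It is an average over each dissected region, so a change confined to transduced neurons would be larger in those cells than in the tissue as a whole.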